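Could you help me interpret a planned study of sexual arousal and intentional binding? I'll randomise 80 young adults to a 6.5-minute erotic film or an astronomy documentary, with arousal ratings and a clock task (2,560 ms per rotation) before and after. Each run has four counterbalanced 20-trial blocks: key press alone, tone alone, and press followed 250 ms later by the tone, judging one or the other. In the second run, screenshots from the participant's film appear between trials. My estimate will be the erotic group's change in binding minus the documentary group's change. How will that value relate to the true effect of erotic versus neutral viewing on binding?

Binding is already a difference: the judged time of a press or tone when the two are paired, minus its judged time alone. Subtracting the first run and then the documentary group's change removes stable clock-reading biases, fixed equipment delays and shared practice effects. What matters is whether any step does something that survives those subtractions.

The screenshots are the main candidate. Besides sustaining arousal, erotic images capture attention and could delay the return of gaze to the clock. However, they appear between trials in both baseline and paired blocks, so a general shift in clock reading cancels within the run. To distort binding, they would have to affect paired judgements differently from single-event judgements, by perhaps ten milliseconds or more. With the image gone before the clock starts, extra scatter is more likely than such a selective artefact. A real change in binding mediated by attention would still be an effect of erotic viewing.

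The time taken by the task also matters, since arousal from a short film can fade over 80 trials. The screenshots should limit that decline, and counterbalancing prevents it from consistently favouring one block type. Fading would reduce the effect relative to its immediate peak, but would not invalidate the average over the run. Ratings at the end of the task would show how well arousal held.

The estimate should therefore be approximately unbiased for the effect of the erotic film plus its reminders, relative to the documentary plus its reminders, with sampling error in either direction. If individual change scores have a standard deviation of roughly 60 ms, 40 people per group give a 95% interval of about ±27 ms. Action and tone binding are worth reporting separately as well as combined. Attributing the effect specifically to sexual arousal would require an arousing, nonsexual comparison.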